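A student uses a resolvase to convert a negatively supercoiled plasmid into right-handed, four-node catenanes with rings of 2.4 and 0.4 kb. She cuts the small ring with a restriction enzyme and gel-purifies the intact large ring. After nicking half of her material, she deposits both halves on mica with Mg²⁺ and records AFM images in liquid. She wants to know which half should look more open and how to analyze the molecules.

**1. What is the usual prediction, and when does it fail?**

Nicked DNA is normally expected to look more open than supercoiled DNA. This can fail for small right-handed catenanes on Mg²⁺ mica. Adsorption removes most plectonemes, while the link induces a positive loop that forms readily in a nicked ring and is opposed by negative supercoiling. The nicked catenane can then be the more clustered one. That reversal is known for only one geometry, and its proposed mechanism requires two interlocked rings.

**2. What should this student predict?**

She should predict that the nicked half looks more open, as usual. Cutting the small ring released the large one, so she is imaging unlinked circles with no link-induced writhe.

The contrast may be modest. Her closed circles conserve ΔLk = ΔTw + Wr, but the surface shifts much of the deficit into twist, leaving perhaps a couple of crossings per molecule. Comparing crossing counts in her two samples shows how much writhe survives. She can deposit with Ni²⁺ to keep more of it, or stay with Mg²⁺ for easier tracing.

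**3. How should she analyze the images?**

She should classify every molecule by its crossing regions and the branches leaving them, keeping an unclassified category, and compare the samples before excluding anything untraceable. More crossings can be read in the ordinary way, as more retained supercoiling.

To check that the circles are unknotted, she should trace those with distinct crossings at 0.5–1 nm per pixel, accepting lengths within about 7% of expectation. At each crossing, the duplex with the wider height profile at half maximum passes over. Reliability is 1 − (smaller width / larger width), and values under about 0.26 are doubtful, subject to calibration against hand-labeled crossings. Since errors compound across crossings, she should flip the least certain assignment before believing any apparent knot.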